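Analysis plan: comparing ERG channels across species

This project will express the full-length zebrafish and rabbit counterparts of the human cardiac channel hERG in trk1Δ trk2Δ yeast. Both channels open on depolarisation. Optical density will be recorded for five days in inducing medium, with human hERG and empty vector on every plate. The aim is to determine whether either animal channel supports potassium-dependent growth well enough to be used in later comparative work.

Selection will be set just below the KCl concentration at which empty vector begins growing. The customary 1 mM or less could make functional channels appear inactive, since hERG needs about 5–10 mM. Each channel will be titrated beside vector at 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM. We will adopt the concentration with the largest reproducible difference in slope of ln(blank-corrected OD) against time, provided vector remains nearly flat. Because hERG results vary between laboratories and may not extend to these relatives, rescue will be verified for each channel.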